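Mice whose kidneys have been targeted with the gene-deleting driver γGT-Cre can have curly tails. The driver can also act in the spine, even when a leg bone tests negative, so deformities blamed on the kidney possibly arise locally. Specificity is known only for the places where someone looked.

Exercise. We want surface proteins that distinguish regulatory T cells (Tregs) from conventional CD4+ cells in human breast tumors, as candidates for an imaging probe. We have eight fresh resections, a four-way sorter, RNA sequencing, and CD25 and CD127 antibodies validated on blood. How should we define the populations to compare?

Solution. We would be trusting labels beyond the territory where they were tested, and there they may take in other cells and misassign their traits. CD127, as a badge of conventional cells, is our kidney driver, and the tumor is our unexamined spine. Any Treg-like cells bearing it would put Treg transcripts into the reference sample, making good candidates look unselective.

Evidence from a few breast tumors indicates that CD25+CD127+ cells can indeed resemble activated Tregs, expressing FOXP3, CCR8, LAYN and CTLA4. They also share clones with Tregs, so calling them conventional can inflate repertoire overlap as well. Use CD25-negative cells, at any CD127 level, as the reference. Collect CD25+CD127-low and CD25+CD127+ cells separately, and compare all three within each tumor. Use single-cell sequencing, since bulk RNA cannot tell a mixture from an intermediate state.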